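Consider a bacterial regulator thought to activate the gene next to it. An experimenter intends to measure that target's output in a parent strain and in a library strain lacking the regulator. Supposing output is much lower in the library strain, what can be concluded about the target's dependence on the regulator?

Assume, for simplicity, that output equals G × R, where G represents the target DNA's working capacity and R its activation. The mutant-to-parent ratio is then (G mutant/G parent) × (R mutant/R parent).

This isolates regulation only when G is unchanged. A deletion extending through the target's promoter and start very likely makes G zero, concealing R entirely.

Hence, establish the deletion's endpoints from its primers or junction sequences beforehand. Where it reaches target coding or control DNA, report a combined disruption, and measure the ratio using a narrower deletion that preserves both.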